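A few rounded cells may be all there is to see in a culture infected with a mild Newcastle disease vaccine vector. Because such vaccines are often measured by counting visibly damaged cultures, a cell line that tolerates infection quietly gives a falsely low count.

RNA-cutting Cas13d enzymes are sometimes judged for stray activity by whether they break ribosomal RNA. One leaves it whole while disturbing many genes, possibly because it prefers other substrates, and so looks safer than a cleaner rival.

Both tests demand one particular consequence, and overlook activity that takes another course.

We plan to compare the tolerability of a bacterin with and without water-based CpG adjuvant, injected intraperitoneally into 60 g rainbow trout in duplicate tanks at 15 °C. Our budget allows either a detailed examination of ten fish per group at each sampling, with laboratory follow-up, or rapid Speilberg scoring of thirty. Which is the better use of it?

The rapid option also stakes everything on one consequence, and extra animals cannot reveal what a measure leaves out. Adhesions correspond to the damaged cells and the broken RNA. Pigmentation enters the Speilberg scale only at grades 5–6, but trout form it without adhesions, even after bacterin alone. With CpG they can also swell with fluid while scoring low. Thirty scores could make both formulations look harmless.

Choose the detailed examination, and include uninjected and buffer-injected controls. Unlike the virologist, we cannot switch to a more revealing host, so we must widen the observations. At three and ten weeks, record distension before cutting and fluid afterwards. Beside the Speilberg score, give pigmentation and adhesions independent grades of 0–3. Since no gross score detects microscopic fibrin, fix the injection site, anterior kidney, spleen, liver and heart even from normal-looking fish, stain with martius scarlet blue, and compare the red deposits with those in controls.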